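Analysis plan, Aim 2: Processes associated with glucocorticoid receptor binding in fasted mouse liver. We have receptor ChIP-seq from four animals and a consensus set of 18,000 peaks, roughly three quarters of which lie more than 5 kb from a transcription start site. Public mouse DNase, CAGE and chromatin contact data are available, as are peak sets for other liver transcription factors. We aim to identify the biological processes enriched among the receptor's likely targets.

The customary analysis gives each peak to its nearest gene, which misses enhancers acting past a neighbor. Restricting it to peaks with documented links would sacrifice sensitivity, because many true links are uncataloged. We will therefore supplement links with a nearest-gene fallback, on which their benefit depends.

1. Peaks within 5 kb of a start site will go to the nearest gene.
2. Mouse DNase sites and CAGE enhancers will be merged across tissues, with promoter windows removed. Elements will retain their native widths, since enlarging them to 1 kb is more often harmful than useful.
3. Each enhancer will receive every target supported by a direct ChIA-PET contact, correlated CAGE expression or correlated DNase signal. Enclosure within one CTCF loop will not qualify. We plan no new contact experiments.
4. All distal peaks lacking a link will go to the gene with the nearest start site. We will proceed only when the map covers the genome and all 18,000 peaks are assigned.
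5. Enrichment will be tested in Poly-Enrich, adjusting for sequence length per gene, at FDR < 0.05.

Support for this strategy comes from human data, and its benefit in mouse is uncertain, so we will check it. For each available factor, its own GO biological process terms of 15–2,000 genes will serve as positives. An equal number of size-matched terms, excluding close relatives, will be sampled as negatives. We will average F1 = 2TP/(2TP + FP + FN) across ten samplings. Combined, links-only and nearest-gene maps will be compared with paired Wilcoxon tests on the same peak sets, because larger sets score higher. Factors reserved in advance will be used to confirm the selection.

With promoter peaks included, any improvement is likely to be small. The check uses annotations as a proxy and favors broad coverage, so claims about a specific enhancer's target will require stricter evidence from liver.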